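A nuclear extract that barely cuts damaged DNA is easily taken to be poor in repair enzymes. Yet when the substrate is a trace of DNA fixed to a well, more extract can give still less cutting. Other proteins probably shield the substrate, since adding unrelated DNA to divert them reveals the activity.

A similar false absence arises with a mannan, a polysaccharide that diatoms secrete. Enzymes that digest the pure substance can yield no signal from concentrated, desalted medium, possibly because neighbouring sulfated polymers block them. Chromatography makes it detectable. In either case, supplying more sample also supplies more of whatever interferes.

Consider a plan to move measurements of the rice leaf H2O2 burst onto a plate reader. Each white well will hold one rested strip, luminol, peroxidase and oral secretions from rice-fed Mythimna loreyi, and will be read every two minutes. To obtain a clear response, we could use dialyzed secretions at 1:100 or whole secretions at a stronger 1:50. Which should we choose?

The stronger dose puts more raw material directly into the detection mixture, so any suppressor increases in step with the useful ingredient. Secretions, like nuclear extract, supply both the source of a signal and its obstruction. In a tube luminometer they reduce luminol light even at 1:500, sometimes hiding the leaf burst entirely. We should suspect that the stronger treatment will give dimmer wells, and that the plate reader will be blamed.

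Start with dialysis. Unlike the proteins and polymers suspected above, this interference appears to be small enough to escape through a membrane. Dialyze clarified, unheated secretions against cold water at a 3.5 kDa cut-off and keep the inner fraction. Because the format is new, measure the light added by 2 µM H2O2 in tissue-free wells containing each preparation, and divide by the gain in water. If the dialyzed ratio is well below one, dialyze longer. Then treat strips at 1:100 and record for about five hours beside water controls.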